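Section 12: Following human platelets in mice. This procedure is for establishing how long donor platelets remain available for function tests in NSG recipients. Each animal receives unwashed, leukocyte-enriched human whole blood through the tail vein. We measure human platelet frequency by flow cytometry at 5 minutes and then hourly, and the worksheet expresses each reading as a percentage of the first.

1. Allow for worksheet values above 100% during the first few hours, with no opening dip. Platelets, like red cells, are partly sequestered before the 5-minute sample and then appear to return. Treating that low reading as the full dose overstates survival.
2. Run a pilot with frequent samples from 1 minute. This locates your trough, which matters because the rebound varies and rests on limited evidence.
3. Keep dose, body weight and preparation constant. Clearance appears to depend on dose, and washing weakens the rebound.
4. Add about 20 µl of washed fluorescent mouse red cells, confirm their signal, and measure the platelet-to-tracer ratio before injection. This gives you a reference that precedes any loss.
5. Divide each sample's platelet-to-tracer ratio by the injected ratio. The result is the fraction of the dose circulating, and belongs beside the raw and normalized values.
6. Inspect the tracer before rejecting a high reading. If it is steady, returning platelets are a likelier explanation than a bad bleed.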